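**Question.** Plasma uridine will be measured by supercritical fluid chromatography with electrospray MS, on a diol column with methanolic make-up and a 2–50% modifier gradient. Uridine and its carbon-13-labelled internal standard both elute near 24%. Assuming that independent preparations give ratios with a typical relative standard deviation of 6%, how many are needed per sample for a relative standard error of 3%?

**Model answer.** The calculation concerns a ratio, so typical precision applies only if the reference has no large variation of its own. References can fail in this way, as when the shaded face of an irradiated mouse ear loses pigment and inflates the exposed face's apparent gain.

With a 2% start, a standard eluting early in CO2-rich mobile phase can give erratic areas, probably through spray pulsing. That would call for starting a few points below the first analyte before budgeting replicates. However, this standard elutes at 24%, well beyond that region, and enters the spray together with uridine, so both experience the same fluctuations.

The ordinary calculation therefore holds. Standard error falls with the square root of the number of preparations, giving n = (6/3)² = 4. Keep the gradient, prepare each sample four times and average the ratios.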